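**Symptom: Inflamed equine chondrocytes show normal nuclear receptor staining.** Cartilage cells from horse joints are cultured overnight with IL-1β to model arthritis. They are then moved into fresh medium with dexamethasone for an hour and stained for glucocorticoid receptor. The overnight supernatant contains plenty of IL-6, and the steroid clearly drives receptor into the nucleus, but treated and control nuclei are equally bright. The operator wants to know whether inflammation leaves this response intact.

**Likely cause.** The fresh medium removed the cytokine. In lung epithelial cells, inhibition appears to need IL-1β both beforehand and alongside the steroid, and can be undetectable after an hour's washout. Overnight IL-6 release shows only that signaling occurred earlier.

**Remedy.** Add IL-1β again with the dexamethasone. Compare cytokine before, during, throughout and never, using identical medium changes, and divide each nuclear intensity by the steroid-only value. A deficit confined to continuous exposure implicates the washout. The lung-cell reduction of roughly 30% may not transfer to horse cartilage, so measure your own.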